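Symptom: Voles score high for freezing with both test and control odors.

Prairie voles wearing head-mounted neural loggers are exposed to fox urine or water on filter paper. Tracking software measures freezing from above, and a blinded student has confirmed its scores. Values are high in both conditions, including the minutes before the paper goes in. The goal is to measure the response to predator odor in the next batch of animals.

Possible cause: The voles may be setting the logger down, holding still with the nose lowered or the head tipped against a wall. An animal in that position could be frightened or resting. Your student sees the same ambiguous image as the software, so their agreement settles nothing. Support for this explanation is anecdotal and comes from mice, so check it directly.

Check: Hold off on the next batch. Place a camera at floor level and record habituated voles without any odor, with and without loggers, for as long as a real test lasts. Compare distance traveled, time still, and time propping.

Remedy: If loggers produce propping or more stillness than daily fluctuation explains, fit a smaller battery, lower and center the mount, or support its weight. Repeat the check, and set the motion cutoff only when head carriage is normal. List leftover doubtful bouts separately and analyze the odor effect with and without them, since simply deleting them removes real freezing too.

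If such bouts stay frequent, withhold these animals' freezing scores. Run logger-free voles through the same exposures for behavior, and align the recordings to odor delivery.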